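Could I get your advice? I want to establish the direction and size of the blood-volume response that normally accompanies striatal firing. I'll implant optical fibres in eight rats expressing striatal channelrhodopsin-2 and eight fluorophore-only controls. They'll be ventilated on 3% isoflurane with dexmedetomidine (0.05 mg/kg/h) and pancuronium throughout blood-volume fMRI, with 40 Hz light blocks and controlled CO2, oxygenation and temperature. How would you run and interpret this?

Let's ask what each ingredient does besides its job. Isoflurane keeps the rat unconscious, but it also dilates cerebral vessels, lowers blood pressure and suppresses neural activity. At 3%, we are at roughly twice the surgical anaesthetic requirement, and several times the 0.5% or so usually paired with dexmedetomidine. We should expect burst suppression, impaired autoregulation and little room for further dilation. Dexmedetomidine adds vasoconstriction and bradycardia, which we cannot assume will cancel this, while pancuronium hides movement as a sign of depth.

That is enough to alter the response's size substantially, and possibly its sign. Normal CO2 and oxygenation won't restore vascular tone, and fluorophore controls won't expose the problem because they have no evoked firing to distort.

The light also heats tissue and can affect vessels directly, but our controls handle that at matched power. Channelrhodopsin imposes synchronous 40 Hz drive, however, so we need recordings to establish what firing we actually produce.

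As written, we would probably measure a blunted or distorted response specific to deep anaesthesia. I'd reserve 3% for induction and surgery, then scan at about 0.5% with dexmedetomidine after stabilization, confirming adequate anaesthesia before paralysis and monitoring arterial pressure and EEG. We would compare opsin and control animals, remembering that with iron oxide contrast a signal fall means more blood volume. Striatal activation need not increase volume, so a decrease could be real. Before calling either direction normal, we should confirm it in habituated, awake, unparalysed rats using photometry or functional ultrasound, ideally including spontaneous firing.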